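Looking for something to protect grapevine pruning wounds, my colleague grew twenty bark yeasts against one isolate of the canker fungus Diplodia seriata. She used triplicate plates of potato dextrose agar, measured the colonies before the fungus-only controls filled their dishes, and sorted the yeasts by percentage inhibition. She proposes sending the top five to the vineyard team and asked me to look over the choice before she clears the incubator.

Every measurement was taken with the yeast still present, so nothing shows whether the fungus can recover. Her winner may only stall it, while a yeast near the bottom may destroy mycelium that has already spread.

She should keep all the plates. From each, including controls and poor performers, she should cut an equal plug of Diplodia at a consistent position clear of the yeast and set it on fresh agar. When control plugs have grown well, vitality is 100 × treated regrowth/control regrowth, leaving out the plug itself. Zero suggests death, and about 100 means full recovery. Any plug that sprouts yeast needs a flag, since it may still be under suppression.

The design also needs a second Diplodia isolate, because a yeast lethal to one may spare another, and a non-antagonistic yeast, because mere company shrinks a colony.

I would favor yeasts that sharply cut regrowth of either isolate and inhibit the other beyond that baseline. After identity and safety checks, other killers and the best reversible inhibitors should complete the five, since neither type is proven better on plants.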